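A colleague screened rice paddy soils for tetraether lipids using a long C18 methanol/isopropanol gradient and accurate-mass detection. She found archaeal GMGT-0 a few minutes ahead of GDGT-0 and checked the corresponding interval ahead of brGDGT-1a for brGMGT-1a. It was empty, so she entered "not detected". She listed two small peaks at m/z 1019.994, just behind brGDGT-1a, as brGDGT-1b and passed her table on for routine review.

The non-detection is premature, because the archaeal elution order cannot be assumed for branched lipids. On C18, brGMGT-1a can emerge as a pair of peaks within a minute after brGDGT-1a, just where her two peaks lie. Its formula matches that of brGDGT-1b, so she should collect MS/MS on both and on any other candidates along the trace. Ready loss of one complete alkyl chain indicates brGDGT-1b, whereas suppression supports brGMGT-1a. Retention evidence is limited to one method, so she should also inject a known brGMGT-containing extract before revising the table.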